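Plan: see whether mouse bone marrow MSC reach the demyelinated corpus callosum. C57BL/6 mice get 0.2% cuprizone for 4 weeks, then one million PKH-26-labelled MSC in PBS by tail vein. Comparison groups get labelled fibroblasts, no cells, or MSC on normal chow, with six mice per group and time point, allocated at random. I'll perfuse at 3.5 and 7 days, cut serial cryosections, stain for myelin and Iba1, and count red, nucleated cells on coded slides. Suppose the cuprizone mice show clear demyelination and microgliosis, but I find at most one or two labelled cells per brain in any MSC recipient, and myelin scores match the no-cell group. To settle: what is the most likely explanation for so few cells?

A low count means either that the cells weren't there or that processing hid them, so I'd follow the label through first. PKH-26 sits in membrane lipid without a covalent anchor. PBS perfusion, formaldehyde, sucrose and freezing generally preserve it, but the alcohols and xylene used with Luxol fast blue would strip it, and Triton for Iba1 staining can weaken it. To explain your result, extraction would have to erase nearly every cell in a substantial graft. That is credible in solvent-treated sections, but much less so after mild aqueous staining of brightly labelled cells. Counting an adjacent section given only DAPI and aqueous mountant removes the doubt. Dilution by division is unlikely to erase the label by 3.5 days.

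The suspension matters too. Labelling diluent and a long wait in protein-free PBS can reduce viability and encourage clumping. With prompt injection of viable single cells, however, this should cost only a fraction of the dose, far short of explaining an almost empty brain.

The much larger loss comes after injection. Cultured MSC are roughly 15 to 25 µm across, and tail vein blood takes them straight to the much narrower lung capillaries, where most lodge and are cleared within a few days. The few that pass meet a largely intact blood-brain barrier, since cuprizone produces demyelination and local microgliosis with little barrier breakdown. Perfusion then removes any that are still free in the blood.

The likeliest explanation is therefore that very few MSC ever entered the brain, because of lung trapping followed by poor passage across the barrier. Unchanged myelin fits this, although it doesn't prove it. Lung sections from an early time point, processed like the brains, would check both delivery and label survival. I wouldn't treat the one or two red cells as homing, since they could be microglia containing transferred dye or autofluorescent debris, which your Iba1 stain and no-cell group will help you recognise.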